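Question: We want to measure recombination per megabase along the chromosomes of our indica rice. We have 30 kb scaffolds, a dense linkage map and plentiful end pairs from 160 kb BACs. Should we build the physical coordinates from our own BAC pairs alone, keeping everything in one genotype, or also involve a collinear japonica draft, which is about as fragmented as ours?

Best answer: Compare the stride of your links with the size of what they link. If each stride clears several pieces, neighbours end up in different, interwoven chains, and the same stretch is counted once as sequence and again as gap.

Your BACs land about five scaffolds apart. Used alone, they will inflate the assembled chromosome lengths, and since megabases are your denominator, average recombination will look too low. Plentiful ends don't prevent this.

Use the japonica draft, and use it before the BACs. Its fragmentation matters little, because its breaks mostly fall in different places from yours. Chain good alignments into unique anchors, and join your scaffolds where they sit consecutively on one japonica scaffold, with at least two pieces of evidence per join. Take only order, orientation and approximate spacing, so every base stays indica. Check collinearity against your linkage map, and remember that borrowed gaps make very fine-scale rates approximate. Once those middle-distance joins are made, add the BAC pairs and anchor to the map.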